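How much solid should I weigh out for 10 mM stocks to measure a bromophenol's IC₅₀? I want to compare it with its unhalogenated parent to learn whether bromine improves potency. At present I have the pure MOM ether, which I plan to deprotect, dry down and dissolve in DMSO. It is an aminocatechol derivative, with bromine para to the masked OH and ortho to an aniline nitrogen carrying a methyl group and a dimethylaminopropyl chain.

The standard move is to use methanolic HCl and weigh the residue as a hydrochloride, but that could spoil your comparison. Such an electron-rich ring can lose bromine or acquire chlorine in its place. Your stock could contain both the parent you are comparing against and a chloro analogue.

Use HBr, so that any released halogen can rebrominate the ring. That rationale is proposed and lightly tested, so start small. Dissolve the free base at 0.1 M in dry methanol, without scavengers. At −60 °C, slowly add acetyl bromide (0.30 mL per mmol). Stir for 30 minutes, then about 12 hours at room temperature. Confirm completion and evaporate to the hydrobromide.

Before assaying, check by LC-MS that the parent and chloride are absent, at 78 and 44 units below the ⁷⁹Br ion. Proton NMR can miss the chloride.

Then determine n, the number of HBr units, by elemental or halide analysis, since your aniline may also be protonated. For each mL of 10 mM stock, weigh 0.010 × (free-base molecular weight + 80.9n) mg.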